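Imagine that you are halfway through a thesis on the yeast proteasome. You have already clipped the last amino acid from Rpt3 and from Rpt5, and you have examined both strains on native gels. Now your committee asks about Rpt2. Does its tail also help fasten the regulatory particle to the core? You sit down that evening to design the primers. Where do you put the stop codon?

Put it three residues early, so that the entire HbYX motif goes. The cells will live, and you will have enough 26S to work with.

I know it is tempting to match your other strains. After all, losing one residue already displaces the terminal carboxylate. And for Rpt3 and Rpt5, that does let the chaperone Nas6 dissociate the proteasome. But clip Rpt2 that way and you see nothing. Take all three, and a modest effect appears. Perhaps the leftover tyrosine still grips its pocket, although that idea is untested.

Now, weakened particles can look intact, so you must challenge them. Make extracts in 1 mM ATP and 5 mM magnesium chloride, never substituting ATPγS, and add 0, 0.1 and 1 µM Nas6. Blot native gels for both particles. Against the untreated lane, you want doubly capped proteasomes falling as free regulatory particle rises. Wild type should hold, even at 10 µM, and your Rpt3 strain should respond strongly.

The Rpt2 evidence is qualitative, so also overexpress Nas6 and check growth in the heat.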